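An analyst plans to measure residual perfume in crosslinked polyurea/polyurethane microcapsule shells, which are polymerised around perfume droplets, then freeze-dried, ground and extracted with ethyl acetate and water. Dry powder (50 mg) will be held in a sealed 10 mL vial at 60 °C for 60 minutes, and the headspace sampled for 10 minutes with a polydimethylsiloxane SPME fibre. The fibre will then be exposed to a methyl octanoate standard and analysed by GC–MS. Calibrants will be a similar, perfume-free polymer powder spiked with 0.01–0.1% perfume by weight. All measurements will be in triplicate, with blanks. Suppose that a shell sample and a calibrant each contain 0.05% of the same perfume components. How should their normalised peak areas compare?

Your comparison depends on both powders releasing the same fraction of their perfume, because the fibre samples only what reaches the headspace. Spiked perfume sits mostly on or near particle surfaces and escapes readily. Your shells formed around perfume, and whatever survived freeze-drying and solvent extraction is precisely the fraction most firmly trapped in the crosslinked network.

Could grinding and heating erase that difference? Grinding opens capsules but leaves the wall material intact, and dry, highly crosslinked polyurea is probably still glassy at 60 °C. Although the walls are thin, they are designed to retain these molecules, and residue that resisted ethyl acetate is unlikely to equilibrate in an hour. Methyl octanoate, loaded separately, corrects for fibre and instrument variation but cannot reveal incomplete release. Triplicates and blanks would also look fine.

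I would expect the shell sample to give smaller normalised areas than the calibrant, possibly much smaller, so you would report less than the true 0.05%. The size of the shortfall needs measuring and will vary between components. Check it by exhaustive hot extraction in a swelling solvent, or by stepped thermal desorption below polymer decomposition. Until recovery is established, report the SPME result as releasable perfume, a lower bound on the total.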